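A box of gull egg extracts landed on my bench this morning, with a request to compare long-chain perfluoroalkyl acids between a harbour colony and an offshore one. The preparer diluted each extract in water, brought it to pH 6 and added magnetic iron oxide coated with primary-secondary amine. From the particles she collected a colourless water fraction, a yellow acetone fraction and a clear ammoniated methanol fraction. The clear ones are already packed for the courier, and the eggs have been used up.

Fractions like these form as each solvent takes whatever it can dislodge from the particles. At pH 6 the acids appear to cling through both charge and hydrophobic attraction. Acetone by itself can release them in roughly half a minute, although experience with weak anion-exchange cartridges would suggest that they wait for ammonia. The yellow tubes therefore probably contain most of the PFAS along with yolk pigment, and the clear ones could make both colonies look uncontaminated.

I will hold the courier and plan to send the acetone, in polypropylene vials with no fluoropolymer liners, warning the laboratory about lipid.

What I know comes from milk and a single source of particles, so eggs need checking. I will process blanks and spiked and unspiked hen egg, then measure all three fractions. Labelled standards will go in afterwards, where they cannot compensate for poor elution. Taking 100 × (amount found − unspiked amount) / amount added, adjusted for the portion processed, will show where the analytes went before I commit any gull sample.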